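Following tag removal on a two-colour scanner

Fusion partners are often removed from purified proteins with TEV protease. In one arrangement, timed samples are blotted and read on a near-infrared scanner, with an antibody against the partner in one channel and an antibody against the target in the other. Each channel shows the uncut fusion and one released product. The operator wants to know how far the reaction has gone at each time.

Run the same samples on a Coomassie gel before interpreting either channel. Within the stain's linear range, divide each band's intensity by its sequence-calculated mass, then calculate product/(product + uncut fusion) for one product. Compare this approximate molar fraction with the corresponding channel's signal fraction in partly digested samples. If they disagree, rely on the stain or calibrate against it.

The scanner's linearity cannot replace this comparison, because an antibody may report a released product much more weakly or strongly than the fusion, despite an unchanged epitope. Evidence for such bias is narrow, so check each antibody separately.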